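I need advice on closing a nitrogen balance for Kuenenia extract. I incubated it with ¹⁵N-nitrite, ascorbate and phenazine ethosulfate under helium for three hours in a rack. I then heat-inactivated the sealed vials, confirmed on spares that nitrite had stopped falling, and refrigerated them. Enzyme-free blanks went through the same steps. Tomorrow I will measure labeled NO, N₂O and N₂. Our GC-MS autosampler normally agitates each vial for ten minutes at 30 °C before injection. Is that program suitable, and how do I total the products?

Keep the normal program. Shaking can depress the activity of anammox extracts while they are turning over nitrite, so it would be a questionable choice during the incubation. Your enzymes have already been inactivated, and you have checked that consumption has ended. Agitation now simply helps the cold samples reach gas-liquid equilibrium, which your calculation requires.

Let the vials warm up, then put samples, blanks and standards through the same ten-minute cycle. Use matching vial sizes and liquid volumes, and check for air leaks, because oxygen removes NO.

Convert each calibrated signal to moles in the headspace. Next, estimate the dissolved amount by multiplying the gas's partial pressure by its Henry's law solubility at 30 °C and by the liquid volume. Add the two amounts and subtract the blank, which also accounts for reagent chemistry during heating.

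Finally, compare blank-corrected moles of nitrite consumed with NO + 2 × N₂O + 2 × N₂. The factors of two count the nitrogen atoms in each molecule. If the sum falls short, examine the seals and calibration, and verify that ammonium formation was negligible.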